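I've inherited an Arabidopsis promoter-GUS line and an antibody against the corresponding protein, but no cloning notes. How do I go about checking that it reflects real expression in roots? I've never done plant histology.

Compare the GUS pattern with antibody staining in wild-type roots of the same age and ecotype. Start with GUS, which is easy and needs no sectioning, and order a knockout of your gene now, since it is your best antibody control.

Grow seedlings on vertical half-strength MS plates for five to seven days, including wild type and a known positive such as DR5:GUS. Put 15 to 20 of each in ice-cold 90% acetone for 20 minutes, then rinse in phosphate buffer. Stain at 37°C in 50 mM sodium phosphate at pH 7, with 1 mM X-Gluc, 0.1% Triton X-100 and 2 mM each of potassium ferricyanide and ferrocyanide, which limit spread of the blue product. Sample at 30 minutes, two hours and overnight, because overstaining blurs boundaries. Stop in 70% ethanol, mount in chloral hydrate solution and view with DIC. Lift seedlings under the cotyledons to spare the roots.

For the antibody, try whole mounts. Fix in 4% paraformaldehyde for an hour, starting under vacuum, digest the walls with 2% Driselase for 30 minutes at 37°C, and permeabilise with 10% DMSO and 3% IGEPAL for an hour. Block in 3% BSA, try the primary at 1:100 and 1:500 overnight, and follow with a fluorescent secondary. Include a no-primary control. This works best at the tip, so ask a histology facility for sections if GUS appears in mature root.

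Matching cell types, with no antibody signal in the knockout, would be good evidence. A mismatch could reflect long-lived GUS, a mobile protein or missing regulatory DNA. RNA in situ hybridisation helps separate these, and is also your fallback if the antibody fails. Published root single-cell atlases offer a free first comparison.

To replace the cloning notes, amplify from GUS into your expected promoter and sequence the product. This confirms the line's identity and shows whether it includes coding sequence that your antibody might recognise.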